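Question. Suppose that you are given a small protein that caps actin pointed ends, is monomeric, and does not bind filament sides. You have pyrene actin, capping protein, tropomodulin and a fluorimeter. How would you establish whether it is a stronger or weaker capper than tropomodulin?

Model answer. "Strength" here covers two activities, stopping arrivals and stopping departures. An inhibitor of a reversible process can need different doses for each direction, so one assay may not rank it fairly.

Judged by depolymerization alone, a good growth blocker could be dismissed. Some small cappers inhibit addition at roughly 100 to 250 times lower concentrations than they need to slow loss, enough to reverse their ranking against tropomodulin. The reason is unknown, and the evidence covers one family in vitro.

I would therefore give elongation its own titration, from low nanomolar to micromolar. I would incubate each protein with seeds (0.8 µM F-actin, 8 nM capping protein), add 2 µM monomer (8% labeled), and fit initial slopes. Separately, I would titrate both against depolymerization, diluting barbed-end-capped filaments below 0.6 µM. I would report two rankings, calling the elongation midpoint an apparent dissociation constant and the depolymerization midpoint only a half-maximal inhibitory concentration.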